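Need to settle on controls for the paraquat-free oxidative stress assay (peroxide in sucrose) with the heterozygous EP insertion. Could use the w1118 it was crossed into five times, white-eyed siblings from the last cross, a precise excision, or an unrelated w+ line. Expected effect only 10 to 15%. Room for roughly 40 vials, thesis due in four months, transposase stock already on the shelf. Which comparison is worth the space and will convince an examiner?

I'll use the white-eyed siblings as the main control. They share mothers, rearing vials and most of their background with the carriers, whereas separately kept w1118 could differ by 10 to 15% from rearing alone.

1. I'll cross heterozygous females to w1118 males in several bottles at matched density, collecting both genotypes over the same 48 hours.
2. A pilot, starting with 1, 2.5 and 5% peroxide in 5% sucrose, should find a dose giving a median survival of three to four days.
3. Each run gets 18 vials per genotype, with 20 flies of one sex, aged five to seven days and at least two days off CO2. Four sucrose-only vials make 40.
4. I'll replace the solution daily, score coded vials twice daily and run three independent crosses, analysing with vial as a random effect and run as a block.

Before setting up, I'll confirm the EP by junction PCR and check that carriers of the same age and sex share one eye shade, since backcrossing by colour can follow an unannotated second insertion instead.

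An examiner will still ask about mini-white and linked variants. An unrelated w+ line only addresses the marker if it is a mini-white insertion backcrossed into the same w1118, so otherwise I'll skip it.

Precise excision is the best follow-up for linked variants, though it also removes mini-white and needs two to three months with sequencing. I'll start it now in a few spare vials, without making the thesis depend on it. If it stalls, qPCR plus an independent allele or RNAi is my fallback.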